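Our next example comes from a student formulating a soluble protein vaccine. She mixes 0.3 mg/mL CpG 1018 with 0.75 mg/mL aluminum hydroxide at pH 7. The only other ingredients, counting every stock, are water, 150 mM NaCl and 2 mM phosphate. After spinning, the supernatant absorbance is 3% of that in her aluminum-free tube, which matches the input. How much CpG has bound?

Notice that her ingredients include no detergent. With 0.05% LDAO, CpG can apparently precipitate even from clear, neutral saline, depleting controls and mimicking partial binding to negatively charged adjuvants. That evidence is limited and mixed, so anyone using LDAO should compare aluminum-free recovery with and without it.

Here that cause is absent, and her control returns all the input. Aluminum hydroxide is also positive in low phosphate, so strong binding makes sense. Use the ordinary calculation, one minus the ratio of sample to control, and report 97% bound.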